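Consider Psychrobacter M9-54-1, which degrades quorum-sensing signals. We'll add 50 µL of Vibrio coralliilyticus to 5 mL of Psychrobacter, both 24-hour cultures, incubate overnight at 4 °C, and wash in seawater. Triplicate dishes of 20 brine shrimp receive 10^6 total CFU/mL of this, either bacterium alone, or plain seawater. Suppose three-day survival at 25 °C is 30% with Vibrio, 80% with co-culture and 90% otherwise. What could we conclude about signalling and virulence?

Let's follow how much Vibrio actually reaches the shrimp. We start with 50 µL in 5 mL, so if the two cultures have similar densities, Vibrio makes up about 1% of the mixture.

Dosing a co-culture by total CFU works when the pathogen grows to become a substantial share, as it might with two partners at a temperature that suits both. Here we have a cold-tolerant Psychrobacter and a warm-water Vibrio in spent medium at 4 °C. The Vibrio will barely grow and may lose viability. Our 10^6 total CFU/mL therefore contains roughly 10^4 Vibrio per mL or fewer, against 10^6 in the Vibrio-only dishes.

Could it catch up at 25 °C? It may multiply on shrimp waste, but we cannot assume that erases a hundredfold deficit within three days. A dose gap that large could readily move survival from 30% to 80%. Also, sparse, chilled Vibrio probably makes little signal for Psychrobacter to destroy overnight, and we never measure signal or show that it controls killing.

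So we can conclude that Vibrio kills at the full dose and Psychrobacter alone appears harmless, but nothing about signalling. The apparent protection most likely reflects a smaller Vibrio dose. We should count Vibrio selectively, for example on TCBS after checking recovery of chilled cells, and compare equal Vibrio doses, identically handled, with and without Psychrobacter. If protection remains, we would need signal measurements and a Psychrobacter derivative lacking the degrading activity to separate quorum quenching from competition.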